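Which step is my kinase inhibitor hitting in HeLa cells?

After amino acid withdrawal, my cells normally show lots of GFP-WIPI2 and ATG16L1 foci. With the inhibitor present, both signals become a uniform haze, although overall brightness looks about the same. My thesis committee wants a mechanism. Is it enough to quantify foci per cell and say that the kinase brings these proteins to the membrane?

No, because counting foci measures clustering. The same haze could come from free protein or from protein bound to numerous membranes that never grew large enough to stand out. You could be blaming recruitment for a later failure.

Repeat your imaging treatment on dishes of fed cells, starved cells with solvent, and starved cells with inhibitor. Break them in cold sucrose buffer without detergent, clear the debris, save an input sample and ultracentrifuge the rest. Blot input, supernatant and pellet for WIPI2, ATG16L1 and ATG12–ATG5, checking separation with calnexin and a soluble marker. Divide each pellet signal by calnexin, then divide the inhibitor ratio by the solvent ratio. Separately measure LC3-II, a lipidated mammalian ATG8, early and with and without bafilomycin A1 to account for turnover.

If pellet signals drop while inputs hold, impaired recruitment or retention is plausible. If they stay or climb while LC3-II production falls, the block probably follows binding. If neither drops, consider an assembly defect. Pelleting does not prove phagophore localization, and flotation will help exclude aggregates.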